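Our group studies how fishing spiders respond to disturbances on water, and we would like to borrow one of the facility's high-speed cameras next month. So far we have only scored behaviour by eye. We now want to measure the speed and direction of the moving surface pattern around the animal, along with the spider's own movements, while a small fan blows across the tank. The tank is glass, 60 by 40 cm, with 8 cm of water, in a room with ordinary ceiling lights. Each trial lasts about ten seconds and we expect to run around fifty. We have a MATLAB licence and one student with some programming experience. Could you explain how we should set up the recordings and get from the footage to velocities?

I'd film a random dot pattern through the water and recover the ripples from its distortion, a method called free-surface synthetic schlieren. Ripples travel independently of the water's drift, so tracking floating particles won't give their speed.

1. Put printed dots, about 3 to 5 pixels across on camera, beneath the tank. Backlight them with a flicker-free LED panel and switch off the ceiling lights.
2. Mount the camera about 1.5 m overhead, covering roughly 25 cm. Keep the fan off the tank's table and film a ruler at water level.
3. Start at 500 frames per second with exposures of 0.5 ms or less, recording a still-water reference before each trial.
4. In PIVlab, free for MATLAB, compare each frame with that reference, masking the spider. The displacements give surface slope.
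5. Take a space-time Fourier transform of the slope maps for direction, wavelength and frequency. Speed is frequency times wavelength, and should be roughly 23 to 40 cm/s.
6. Track the spider in the same footage with DLTdv, also MATLAB based.

Run a pilot first, because steep ripples scramble the dots. If so, raise the pattern closer to the surface, or film ripple shadows and measure their speed on kymographs. For surface drift, track floating specks in separate runs.

If you instead track the ripples directly with MATLAB's vision.PointTracker, points can jump, probably because ripples look alike. Try a large window (about 129 by 129 pixels, sacrificing local detail) and one pyramid level. Allow about 8 pixels of forward-backward error, since strict limits can reject most tracks. These are only starting values, so check tracks against the video.

At one megapixel, expect 5 to 10 GB per trial, so check the camera's memory and download time when booking.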